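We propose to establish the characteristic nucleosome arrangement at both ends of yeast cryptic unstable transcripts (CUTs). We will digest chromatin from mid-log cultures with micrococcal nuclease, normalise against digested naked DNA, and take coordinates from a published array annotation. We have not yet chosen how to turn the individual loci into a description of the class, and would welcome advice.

Reviewers usually raise the nuclease's sequence preference, but your naked DNA control provides for that. My concern is the step from many loci to one description. Merging unlike components shrinks, or even erases, what is distinctive about each. In brain stimulation, for instance, a neuron that fires precisely at two opposite phases of the current looks indifferent to it when the phases are averaged.

Your components are entries that meet the CUT definition and entries that may not. Expect RNA-seq to leave around 20% of array calls unconfirmed. That minority carries most of the catalogue's 3′ depletion, probably because it includes stable transcripts. Pooling would dilute their dip and credit it to CUTs generally.

Please retest every entry for accumulation on loss of the exosome subunit Rrp6. Use replicated, strand-specific RNA-seq from wild-type and rrp6Δ cells in your own conditions, requiring a sustained increase of about twofold. Treat poorly covered entries as undecided. Show full, confirmed and unconfirmed profiles in unscaled 500 bp windows at each end, with stable transcripts for comparison. Attribute to CUTs only the features that persist among confirmed entries.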